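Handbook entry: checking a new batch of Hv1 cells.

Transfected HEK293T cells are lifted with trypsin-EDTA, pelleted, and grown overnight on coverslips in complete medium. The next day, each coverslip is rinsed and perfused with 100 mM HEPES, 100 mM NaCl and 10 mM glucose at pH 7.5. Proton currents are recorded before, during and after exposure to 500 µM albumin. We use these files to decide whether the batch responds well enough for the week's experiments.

Rejecting these recordings because the cells once met EDTA would waste good data. A chelator hides albumin's action when it is in the recording bath, where it shifts Hv1 activation by itself. Here it was removed the previous day and the perfusate contains none, so the ordinary paired comparison applies.

1. Confirm that the albumin solution was at pH 7.5, because a pH mismatch also moves Hv1 gating.
2. Keep cells with steady seals and baseline currents, since drift can imitate a response.
3. Divide the end-of-pulse current at 0 mV in albumin by its baseline value. Using each cell as its own reference allows for differences in expression.
4. Convert currents to conductance with G = I/(V − Vrev), where Vrev is the reversal potential, and fit Boltzmann curves. A more negative midpoint shows that the channels open more readily.
5. Examine the washout, because recovery ties the change to the application.

Accept the batch if albumin consistently and reversibly increases current and lowers the midpoint.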